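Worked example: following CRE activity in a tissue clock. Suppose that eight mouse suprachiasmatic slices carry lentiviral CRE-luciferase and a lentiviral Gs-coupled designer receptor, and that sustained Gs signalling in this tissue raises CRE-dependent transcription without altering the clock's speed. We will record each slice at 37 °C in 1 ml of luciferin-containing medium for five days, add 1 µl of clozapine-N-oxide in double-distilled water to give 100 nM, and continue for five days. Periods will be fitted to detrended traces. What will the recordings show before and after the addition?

The light here reports how much luciferase the CRE element has recently driven, provided that luciferin, oxygen and ATP are adequate. Calcium and cAMP both cycle in the suprachiasmatic nucleus, so I expect this reporter to be rhythmic before any drug arrives.

Could the addition itself give a signal? One microlitre of water dilutes the medium by 0.1%, which is osmotically trivial. Opening the dish might cause a brief blip, but hardly five days of increased transcription. Receptor expression could contribute some basal Gs activity, but that would already be present in each slice's baseline. If the drug did nothing, I would see the same rhythm continuing around a steady or slowly falling mean, which is easily distinguished from a sustained rise.

Could anything hide the response? Detrending removes slow changes in level, so I would read the induction from the raw counts and use the detrended traces for timing. The rise may distort the first cycle after addition, but omitting it leaves about four for fitting. To erase the rhythm altogether, Gs would have to saturate CRE transcription around the clock, which seems unlikely with rhythmic calcium input continuing and receptor expression varying between cells.

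I therefore expect roughly 24-hour oscillations for the first five days. After clozapine-N-oxide, raw luminescence should climb over several hours and keep oscillating around a higher level, perhaps with gradual damping. The detrended traces should give essentially the same period before and after addition.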